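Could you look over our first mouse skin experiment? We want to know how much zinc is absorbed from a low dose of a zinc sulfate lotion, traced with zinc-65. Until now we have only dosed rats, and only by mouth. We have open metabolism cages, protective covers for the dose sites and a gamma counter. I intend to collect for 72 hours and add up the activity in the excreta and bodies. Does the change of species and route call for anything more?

Your design is suitable. A new species or route calls for extra equipment when absorbed label might leave in the breath. With carbon-14, mice can exhale a substantial share of a dermal dose as CO₂ even when orally dosed rats exhale almost none, so I would ask for sealed chambers and expired-air traps. Your tracer is zinc-65, however, and metabolism does not turn zinc into a gas. Use your open cages and proceed as follows.

1. Clip the backs a day ahead and exclude animals with damaged skin.
2. Apply a weighed amount of lotion to a marked area. Subtract the activity left on the applicator to obtain the delivered dose, and keep lotion aliquots as counting standards.
3. Cover the site securely, since zinc swallowed during grooming would be mistaken for skin uptake. House the mice singly.
4. Collect urine and feces separately each day, and rinse the cages.
5. At 72 hours, euthanize the mice, remove the covers and wash the sites. Keep all covers, swabs and washes. Cut out the treated skin first, then use clean instruments to collect gut contents and tissues. Keep the entire remaining carcass, because much absorbed zinc stays in bone and muscle.
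6. Count everything in the same geometry as the standards, correcting for background and decay.
7. Calculate percentage absorbed as 100 × (urine + cage rinse + feces + gut contents + tissues + remaining carcass) ÷ delivered dose. Report washed dose-site skin separately as potentially absorbable.
8. Add that skin, the covers, swabs and washes to obtain total recovery, aiming for 90–110%. Compare any shortfall with the absorbed amount too, since unabsorbed lotion will probably dominate the total.

If activity is missing, check dose delivery, counting geometry and zinc stuck to cage surfaces. Sampling the air would not recover it.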